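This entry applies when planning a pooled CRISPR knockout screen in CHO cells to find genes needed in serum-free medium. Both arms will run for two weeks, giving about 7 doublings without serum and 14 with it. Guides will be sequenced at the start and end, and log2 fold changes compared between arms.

1. Harvest at equal doublings when possible. Fold changes scale nonlinearly between 7- and 14-generation conditions in pneumococcal CRISPRi. Should that extend to CHO knockouts, dividing by doublings could fake serum dependence.
2. Otherwise, plot long against short values. Well-counted guides on a straight slope near two justify dividing.
3. If that fails, harvest one medium at both durations, handled alike, to separate duration from medium effects.
4. If the mismatch persists, rerun matched or try cyclic LOESS (smooth-curve alignment).
5. Confirm correction-dependent hits with individual knockouts, because alignment can distort real differences.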